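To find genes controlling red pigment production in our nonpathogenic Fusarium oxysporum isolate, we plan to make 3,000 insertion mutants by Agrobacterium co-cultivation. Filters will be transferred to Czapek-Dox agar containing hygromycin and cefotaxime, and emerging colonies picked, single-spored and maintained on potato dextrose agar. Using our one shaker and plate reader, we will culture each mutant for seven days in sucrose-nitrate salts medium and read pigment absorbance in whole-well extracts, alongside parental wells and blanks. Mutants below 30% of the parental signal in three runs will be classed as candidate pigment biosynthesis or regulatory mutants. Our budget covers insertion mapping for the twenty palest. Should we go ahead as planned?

Absorbance in a whole-well extract depends on both the amount of fungus and the pigment made per unit of fungus. The screen is meant to detect changes in the second, so the issue is whether anything else could fill the twenty palest places.

Random well failures are largely removed by requiring three runs, while parental wells and blanks account for background and variation between runs on the shared equipment. Single-sporing deals with mixed colonies. A heritable growth defect, however, would pass all these checks.

The obvious case is an auxotroph that thrives on potato dextrose agar but cannot grow in sucrose-nitrate medium. Czapek-Dox is itself a sucrose-nitrate minimal medium, so most strict auxotrophs will be lost during selection. That protection is incomplete, because forming a colony that can be picked requires little biomass. Nitrate-nonutilizing mutants of F. oxysporum characteristically spread as thin colonies on nitrate agar, and leaky auxotrophs or mutants with impaired respiration can also emerge. After recovery on rich agar, these could enter the screen and grow poorly in every run.

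Seven days may let mildly slow strains catch up, but it will not rescue those that can barely use the nitrogen source. A mutant with one fifth of the parental biomass and normal pigmentation reads 20% and qualifies. Meanwhile, 3,000 insertions in a genome of roughly 50 to 60 Mb amount to about one per 18 kb, so a pigment cluster and its specific regulators should receive only a handful. Even if just 0.5% of the library grew very poorly, those fifteen strains could take much of the mapping budget.

Ranking on raw absorbance therefore carries a substantial risk of mapping growth mutants. The library and first screen can proceed, but the repeat runs of pale strains should include mycelial dry weight from parallel cultures. Mapping should then go to those with the least pigment per unit biomass among strains that grow reasonably like the parent.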